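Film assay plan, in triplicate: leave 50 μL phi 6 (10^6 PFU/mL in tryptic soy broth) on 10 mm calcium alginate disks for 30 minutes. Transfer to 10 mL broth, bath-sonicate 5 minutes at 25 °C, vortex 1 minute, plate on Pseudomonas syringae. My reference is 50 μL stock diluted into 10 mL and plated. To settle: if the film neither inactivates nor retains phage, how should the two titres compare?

The two titres should match within plating error, at about 5 × 10^3 PFU/mL in the recovery broth. Each 50 μL aliquot contains 5 × 10^4 PFU, and both end up in about 10 mL, a 200-fold dilution. Plating 100 μL should give roughly 500 plaques undiluted, or a convenient 50 after a tenfold dilution.

Only the film samples are held for 30 minutes, sonicated and vortexed, which is worth considering because phi 6 has a lipid envelope. For that handling to open a gap, it would have to inactivate a substantial share of the phage. A bath delivers much less intense energy than a probe, five minutes at 25 °C involves no damaging heat, and broth proteins protect the particles. A 50 μL drop is also unlikely to dry out in half an hour. Any loss should be small beside ordinary plaque-assay scatter of roughly 0.1 to 0.2 log.

An inert film should therefore give close to 100% recovery and a log reduction of about zero.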